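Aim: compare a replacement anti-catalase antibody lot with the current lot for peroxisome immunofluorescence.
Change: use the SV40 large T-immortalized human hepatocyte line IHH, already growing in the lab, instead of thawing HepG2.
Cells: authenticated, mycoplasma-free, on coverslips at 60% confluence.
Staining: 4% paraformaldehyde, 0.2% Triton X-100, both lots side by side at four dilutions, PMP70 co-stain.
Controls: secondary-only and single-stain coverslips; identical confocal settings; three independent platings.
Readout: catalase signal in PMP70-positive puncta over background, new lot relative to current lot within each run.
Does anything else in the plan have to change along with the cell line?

Catalase is abundant in hepatocytes, and a hepatocyte-derived line such as IHH should have plenty of peroxisomes containing it. IHH and HepG2 are both human, so the swap introduces no new question of species reactivity. SV40 large T acts principally on p53 and Rb, and gives no particular reason to expect a loss of peroxisomal protein import. It would matter much more if the readout concerned the cell cycle or those proteins themselves.

IHH may differ from HepG2 in catalase abundance, peroxisome number or the amount of catalase remaining in the cytosol. Any of these could shift the absolute signal over background. However, the result is the new lot relative to the current lot on the same cells within each run, so both lots face the same biology, and no historical HepG2 value enters the calculation. The four dilutions also give room for a somewhat different optimal concentration and help reveal a potency difference that one saturating dilution could conceal. In the unlikely event that IHH gives little punctate catalase, the current lot and PMP70 co-stain will show this in the first run, so a separate pilot would add nothing.

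Paraformaldehyde followed by 0.2% Triton X-100 gives antibodies access to the peroxisomal matrix, and that chemistry should carry over between these lines. Differences in autofluorescence or nonspecific secondary binding are covered by the secondary-only coverslips, while the single stains cover bleed-through. The cells are authenticated, free of mycoplasma and at a density suitable for resolving individual puncta.

Nothing else needs to change. Use the IHH cells and run the comparison as written.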